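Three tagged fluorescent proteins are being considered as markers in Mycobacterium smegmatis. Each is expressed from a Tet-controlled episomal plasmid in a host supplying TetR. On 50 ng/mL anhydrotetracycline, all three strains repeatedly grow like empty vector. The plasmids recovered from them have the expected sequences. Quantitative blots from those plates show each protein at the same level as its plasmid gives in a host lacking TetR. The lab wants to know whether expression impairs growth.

Let P be the protein level without repressor, f the fraction reached on induction, and T the inhibitory threshold. Induced cells are inhibited when fP ≥ T. Induction therefore misses an inhibitor when fP < T ≤ P, and counting transformants without TetR would expose it. That interval exists only if f is below one. Here the blots put f at about one for every protein, leaving no appreciable gap. The ordinary growth comparison is sufficient. Report all three as non-inhibitory at the expression achieved.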